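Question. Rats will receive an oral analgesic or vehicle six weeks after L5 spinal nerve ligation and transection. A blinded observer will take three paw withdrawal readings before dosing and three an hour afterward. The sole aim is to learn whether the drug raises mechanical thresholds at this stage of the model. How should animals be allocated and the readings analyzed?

Model answer. A long interval separates injury from measurement, and cut nerves can reconnect in such intervals. Rat L5 axons can bypass a tight ligature in an easily missed strand, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. These rats may well have both spared and regenerated input, and their responses could not be assigned solely to spared fibers without excluding the second route.

That error, however, requires a claim about which fibers respond. This experiment makes none. A rise relative to vehicle answers the question whichever afferents supply the paw.

The standard design therefore serves. Randomize rats within blocks of similar baseline threshold, average each set of three readings, and treat the rat as the replicate. Compare post-dose thresholds between groups with baseline as a covariate.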